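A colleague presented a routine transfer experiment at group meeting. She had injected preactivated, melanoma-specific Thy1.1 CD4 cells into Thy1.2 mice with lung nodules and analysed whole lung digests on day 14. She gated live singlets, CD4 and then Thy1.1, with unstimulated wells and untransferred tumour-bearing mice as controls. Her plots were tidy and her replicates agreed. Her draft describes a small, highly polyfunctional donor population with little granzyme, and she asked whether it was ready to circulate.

The draft should wait, because all three conclusions could follow from placing CD4 upstream of Thy1.1. Activated tumour-specific cells can yield many CD4-negative descendants within a week. Those typically show greater granzyme content and killing, with less IFN-γ/TNF-α co-production. Removing them makes the graft look smaller, less cytotoxic and more polyfunctional. Agreement between replicates offers no protection, as each passed through the same gate.

The essential repair needs no new mice, since she did not enrich for CD4.

1. She should gate Thy1.1 directly from live singlets, set its threshold on the untransferred controls, and recalculate counts and function.

2. She should then separate donors by CD4. The negative share, f, must come from unstimulated wells, because restimulation can also reduce CD4. Her new total should equal the old unstimulated count divided by (1 − f).

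3. The figure should show numbers, granzymes and peptide-induced cytokines for all donors beside both subsets. Overall frequencies weight the positive subset by (1 − f) and the negative subset by f. Anything she cannot regate must be labelled as CD4-positive donors only.

4. At her next harvest, she should confirm that the negative cells are peptide-responsive and TCRβ-positive, without CD8, B-cell, NK, myeloid or erythroid markers. Staining permeabilised cells will test for internalised CD4.

5. A claim about killing needs sorted subsets. Each should meet equal numbers of distinctly labelled, MHC-II-positive cognate and irrelevant peptide targets, initially at ten effectors per target for 16 hours. Percent killing is 100 × (1 − R/R₀), with R the surviving cognate-to-irrelevant ratio and R₀ that ratio without effectors.

She should also report input purity and CD4 expression. Without stringent sorting, she cannot distinguish conversion from outgrowth, and none of these checks shows that the subset is needed for tumour control. The pattern is documented for just one specificity, so if f proves negligible, her original description can stand.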